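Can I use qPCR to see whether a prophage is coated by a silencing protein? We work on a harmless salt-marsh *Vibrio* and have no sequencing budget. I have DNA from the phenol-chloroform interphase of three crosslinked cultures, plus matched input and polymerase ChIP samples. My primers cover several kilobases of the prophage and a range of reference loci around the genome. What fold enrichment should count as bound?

Don't make enrichment the requirement, because silencer-coated DNA can be depleted from the interphase, whatever the readout. In *V. cholerae*, acquired AT-rich regions overlapping H-NS often fall below background, while enriched domains tend to be GC-richer and metabolic.

For each amplicon, calculate ΔCt = Ct(input) − Ct(interphase), then subtract the median ΔCt of your references. With efficiencies near 100%, this gives log2 relative recovery. Look for runs of neighbouring amplicons, spanning roughly a kilobase or more, that lie reproducibly above or below the reference scatter. Record the two directions separately. Genome-wide percentile cutoffs do not suit a small panel.

Establish any depletion before subtracting polymerase signal, since that correction can make active genes look depleted. Also require low polymerase occupancy, unique primer targets and reliable input amplification. If possible, include a known silenced island to learn its direction in your hands.

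Either sign gives only a candidate. The depletion mechanism is uncertain and its link to H-NS largely correlative, so follow up with H-NS ChIP-qPCR or test whether deleting *hns* raises the region's transcripts.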